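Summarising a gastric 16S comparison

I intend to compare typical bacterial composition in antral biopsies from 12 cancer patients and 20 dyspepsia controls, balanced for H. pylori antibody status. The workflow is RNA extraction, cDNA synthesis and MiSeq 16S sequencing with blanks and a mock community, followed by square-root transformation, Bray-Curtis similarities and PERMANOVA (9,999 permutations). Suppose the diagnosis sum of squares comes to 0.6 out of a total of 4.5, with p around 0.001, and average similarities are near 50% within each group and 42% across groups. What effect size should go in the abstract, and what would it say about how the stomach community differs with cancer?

Report R² = 0.13, which is 0.6 divided by 4.5. It indicates a modest but clear shift in typical community composition with cancer. The abstract could read: "Antral bacterial composition differed between cancer patients and dyspepsia controls, with diagnosis accounting for 13% of the variation in Bray-Curtis dissimilarities (PERMANOVA, pseudo-F = 4.6 on 1 and 30 degrees of freedom, p ≈ 0.001)."

The pseudo-F comes from dividing the diagnosis mean square, 0.6, by the residual mean square, 3.9/30 or 0.13.

PERMANOVA can also respond when one group is simply more variable, particularly with unequal group sizes. For that to explain your result, one group's members would have to be noticeably less alike than the other's. Both have average internal similarities near 50%, so their spread is comparable, and the fall to 42% across groups reflects a shift in the centre of the community. Balancing antibody status also means that unequal H. pylori seropositivity is not producing the contrast.

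In practical terms, two people with different diagnoses have communities about eight percentage points less similar than two with the same diagnosis. The remaining 87% of the variation lies among individuals within groups, so cancer is associated with a consistent shift against a background of substantial personal variation. Because you start from RNA, this describes the relative composition of the ribosome-bearing community, weighted towards its more active members.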